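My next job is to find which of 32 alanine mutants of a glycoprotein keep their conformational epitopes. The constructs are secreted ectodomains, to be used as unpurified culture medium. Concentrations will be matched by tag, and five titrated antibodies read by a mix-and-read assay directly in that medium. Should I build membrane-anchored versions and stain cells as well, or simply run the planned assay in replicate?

Uneven secretion would be most people's first concern, but matching by tag handles it.

What gives me pause is judging a fold in just one format. That becomes risky when the protein is tested in one state and the conclusion concerns another. Membrane glycoprotein mutants, once solubilized and caught on lectin, can bind antibodies that barely recognize them in cells. The mechanism is unknown, but it means lysate results need confirming on membrane-associated protein.

Is there any such change of state here? These molecules are soluble from the outset. I won't extract them or enrich a fraction, and the antibodies will meet them in the medium in which they'll be used. Adding an anchor would only create a different protein, about which nobody is asking.

I'll take the second course, and run the planned assay in replicate against wild-type and mock medium.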